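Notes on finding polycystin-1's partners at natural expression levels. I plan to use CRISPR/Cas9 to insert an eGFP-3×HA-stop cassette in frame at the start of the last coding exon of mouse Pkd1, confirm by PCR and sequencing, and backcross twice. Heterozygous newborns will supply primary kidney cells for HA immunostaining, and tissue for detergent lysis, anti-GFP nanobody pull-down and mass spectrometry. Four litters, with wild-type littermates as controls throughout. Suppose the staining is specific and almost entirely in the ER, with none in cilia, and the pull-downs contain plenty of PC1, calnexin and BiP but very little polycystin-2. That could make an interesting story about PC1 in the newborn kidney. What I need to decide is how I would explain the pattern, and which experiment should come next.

If this story proved wrong despite specific staining and clean pull-downs, the place to look would be the allele itself. Wild-type littermates show that the signal comes from the tagged protein, and sequencing shows that you built what you designed. Neither shows that the product is normal PC1.

Your cassette carries a stop codon and sits at the start of the last coding exon, so the rest of that exon is never translated. In Pkd1, that removes roughly 150 residues, most of the cytoplasmic C-terminal tail, including the coiled coil that binds polycystin-2 and sequences implicated in ciliary targeting. This follows directly from the design. Because the stop is in the last exon, the transcript should escape nonsense-mediated decay and give plenty of truncated, tagged protein. PC1 depends on association with PC2 to leave the ER efficiently and reach cilia, so ER retention, calnexin and BiP binding, and little PC2 are just what you would expect. The heterozygous pups would look healthy because their other allele supplies normal PC1, which your antibodies to the tags cannot see.

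You might also suspect the bulk of GFP, but PC1 can tolerate tags at its true C terminus, so that is a much weaker explanation than the missing tail. Much normal PC1 also resides in the ER, and ciliary staining is faint at natural levels, but those facts would not readily explain the scarcity of PC2.

I would explain the pattern as the behaviour of a C-terminally truncated mutant, and draw no conclusion from it about normal newborn kidney. The next step is to remake the allele with the tag immediately before the native stop codon, keeping the whole last exon. Validate it by showing that homozygotes are viable without cysts, that PC2 co-precipitates, and that some PC1 becomes Endo H resistant. If the present mice already exist, an intercross should confirm the defect, with homozygotes likely to be cystic and to die before or around birth.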